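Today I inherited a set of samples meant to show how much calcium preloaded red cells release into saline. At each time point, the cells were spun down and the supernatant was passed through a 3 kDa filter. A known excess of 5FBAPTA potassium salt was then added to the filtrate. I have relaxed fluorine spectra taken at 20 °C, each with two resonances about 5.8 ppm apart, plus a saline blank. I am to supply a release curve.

A rushed answer would credit the cells with calcium that was already in the saline, so I need the blank and the first time point.

Could the integrals themselves be incomplete? That happens when the chelator shares a compartment with concentrated red cell protein. Some of its calcium complex apparently attaches to the protein and becomes too broad to see at 20 °C, which calls for a washed lysate at 37 °C and a third integral near 7.3 ppm. Here, though, the chelator went in after filtration. Even hemoglobin from burst cells would have stayed behind a 3 kDa membrane. The indicator never met protein, and two integrals will do.

I will divide the calcium complex area by the sum of both areas and multiply by the chelator concentration in the tube. With chelator in excess and well above its Kd, this captures essentially all the calcium. Then I will correct for dilution, subtract the initial value, multiply by the ratio of medium volume to cell volume, and plot the result against time.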